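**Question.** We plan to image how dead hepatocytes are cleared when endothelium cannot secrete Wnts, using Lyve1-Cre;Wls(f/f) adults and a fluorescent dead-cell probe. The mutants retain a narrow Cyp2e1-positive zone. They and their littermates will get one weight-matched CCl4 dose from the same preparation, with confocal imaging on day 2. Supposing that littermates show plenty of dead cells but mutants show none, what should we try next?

**Best answer.** People will suggest fresh CCl4, but injured littermates would show that your preparation works.

Ask instead why you expect a signal. You have evidence that one requirement is met, and you're projecting it onto an outcome with several. That is usually optimistic, because the others can fail without changing appearances. An engineered protein can remain helical at high temperature and still not bind its partner, possibly because its helices are misaligned.

Cyp2e1 activates CCl4, but staining for it no more proves killing than folding proves binding. Your mutants can have normal serum ALT/AST and no visible damage after one dose. Insufficient activation might explain it, though that's untested. You could spend weeks tuning a probe that has nothing to label.

First compare ALT/AST and ordinary histology in a small pilot, including a bleed before day 2, since slight early injury hasn't been excluded. Do that for any substitute line too, because other zonation mutants show reduced or unchanged injury.

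Then move to Cdh5-CreERT2;Wls(f/f). Give CCl4 while the liver is still normal, and follow with tamoxifen daily for three days, in Cre-only controls as well. Confirm comparable ALT/AST rises and necrosis on day 2, then image clearance on subsequent days as deletion takes effect.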